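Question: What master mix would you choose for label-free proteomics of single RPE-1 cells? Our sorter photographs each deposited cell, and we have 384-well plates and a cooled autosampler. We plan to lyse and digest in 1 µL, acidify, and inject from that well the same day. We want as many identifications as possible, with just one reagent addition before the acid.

Best answer: People usually fret about doublets and empty wells, but your sorter's images let you exclude those.

The constraint to think through is the single addition. Shortening a protocol encourages you to discard paired steps as a unit, even when one half is still needed. If that half kept a reactive group in a recognisable state, everything bearing the group can slip out of the results.

For you, the pair is reduction and alkylation. Drop both and you may identify hardly any cysteine peptides, probably because they stay disulfide-bonded or oxidize. Your totals would fall with no obvious sign of failure.

So reduce, and skip just the alkylation. Your peptides never leave acid after digestion, and low pH suppresses reoxidation. Make a fresh mix of 100 mM TEAB at pH 8.5, 1 mM dithiothreitol (DTT), 3 ng/µL trypsin, 1.5 ng/µL Lys-C and 0.01% dodecyl maltoside, treating these as starting values. The two proteases together help limit missed cleavages, and that little detergent can suffice.

Digest for two hours at 50 °C without letting the wells dry, promptly add 3 µL of 0.5% TFA, and keep them cold. Search with cysteine unmodified.

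You might gain close to a fifth more precursors, though other labs' results are mixed. Try 0, 0.5, 1 and 2 mM DTT in randomized order, and keep the lowest dose that maximizes cysteine precursors without hurting totals or cleavage.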